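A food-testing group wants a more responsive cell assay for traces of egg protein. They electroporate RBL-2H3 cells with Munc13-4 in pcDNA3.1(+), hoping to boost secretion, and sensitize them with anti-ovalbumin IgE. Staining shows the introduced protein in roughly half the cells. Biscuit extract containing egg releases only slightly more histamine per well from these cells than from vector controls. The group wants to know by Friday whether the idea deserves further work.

Select both cultures with 0.6 mg/ml G418 from 24 to 48 hours after electroporation, wash, and compare equal numbers of living cells.

**1. Why might the original comparison mislead?**

Untransfected cells also release histamine, hiding roughly half of any improvement.

**2. Isn't selection too slow for Friday?**

No. The vector confers G418 resistance, and one day can leave almost nine in ten survivors expressing. Double the input to cover losses.

**3. What needs confirming?**

Evidence for such rapid enrichment is narrow, so repeat the staining and check that selected controls still secrete normally.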